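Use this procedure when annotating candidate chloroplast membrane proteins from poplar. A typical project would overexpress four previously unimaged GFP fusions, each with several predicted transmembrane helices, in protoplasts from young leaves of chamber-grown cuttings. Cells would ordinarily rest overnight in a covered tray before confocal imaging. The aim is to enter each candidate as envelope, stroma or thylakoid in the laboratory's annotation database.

The essential precaution is to compare illuminated and dark cells. In Arabidopsis leaf protoplasts, the overexpressed thylakoid protein SCY1-GFP is imported in darkness but remains stromal, whereas 12 hours of light brings it to thylakoids. The cause is unresolved. Poplar candidates may or may not do this, so test each one.

1. Schedule incubation for the donor plants' day. For overnight illumination, raise the cuttings separately on a reversed cycle of 12 hours dark and 12 hours light.
2. Transfect each candidate with an envelope marker such as TIC20-mCherry, and prepare a separate stromal control such as SSU-GFP. Weak overlap with chlorophyll cannot tell those compartments apart.
3. Split every transfection into two wells with 1 ml of W5 each, so that the comparison uses the same batch of cells.
4. Incubate one well under growth chamber lights and the other in darkness for 12 hours, at the same temperature. No optimal intensity is established, so record yours. Five hours of light after a dark night is a less certain alternative.
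5. Image both wells with matched settings and spectrally unmix GFP from chlorophyll, since bleed-through can imitate overlap.
6. If you intend to call a dark stromal pool a delivery intermediate, first illuminate it for five hours with cycloheximide and see whether it moves. The drug blocks new synthesis. Evidence that existing protein can finish the journey is thin.
7. If both wells show the same membrane, enter that location and use the covered tray for that fusion in future.
8. If both look stromal, withhold the entry until you have immunoblotted for cleaved GFP and fractionated. Released GFP can make a membrane protein appear soluble.
9. If the fusion moves onto chlorophyll only in light while the stromal control does not, use the illuminated result. Overlap does not prove insertion, so enter it as thylakoid-associated.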